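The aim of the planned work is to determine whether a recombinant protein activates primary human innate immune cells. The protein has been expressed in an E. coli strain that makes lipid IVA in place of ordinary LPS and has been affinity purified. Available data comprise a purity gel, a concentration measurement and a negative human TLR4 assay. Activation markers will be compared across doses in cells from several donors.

Every batch should undergo polymyxin B treatment and pass a CD14-rich monocytic reporter assay before contributing data. Protein from these strains can stimulate innate cells while leaving TLR4 silent. The agents are probably lipoproteins acting through TLR2, and the resin can substantially lower their activity where extended column washing does not.

1. The protein will be dialyzed against 150 mM NaCl buffered with phosphate at pH 7.4 and brought to 1 mg/ml. An untreated reference will be retained.
2. Resin, at 200 µl per milligram of protein, will receive two washes in endotoxin-free PBS and then be mixed continuously with the protein for 8 hours at room temperature. Because these conditions are not established across proteins, a small portion will be assessed first for stability and yield.
3. After bead removal, the solution will be sterile-filtered, requantified and frozen in aliquots.
4. Treated and reference material will be compared at identical concentrations bracketing the working dose, so that lost protein is not counted as improved purity.
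5. The assay will use THP-1 NF-κB reporters expressing added TLR4, MD2 and CD14, at 50,000 cells in 100 µl. Viable-cell fluorescence will be recorded at 24 hours, with buffer, ultrapure LPS and synthetic lipopeptide as controls. A strong lipopeptide response will not qualify a substitute line, since cells with little CD14 may still react only faintly to the actual contaminants.
6. A batch will pass if both positive controls respond and its working dose cannot be distinguished from buffer. Failing batches will receive fresh resin or be replaced with mammalian-expressed protein.

The primary analysis will compare accepted protein with an identically processed empty-vector preparation, paired by donor. Passing the reporter assay does not demonstrate complete removal, so activation will be attributed to the protein only if it exceeds that control or is reproduced by a mammalian-expressed version.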